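A UAS reporter inserted in an endogenous Drosophila gene can stay completely dark in one cell type despite GAL4 and Flp, yet work in others. In FlpStop alleles, Flp inverts a cassette so that GAL4 can drive red tdTomato. Alleles of the GABAergic marker Gad1 and the glutamatergic marker VGlut label no cholinergic Mi1 neurons, but label many neurons with a pan-neuronal driver. Other alleles, including ChAT and Rdl, label most Mi1 cells. Assuming that GAL4 and Flp suffice at any locus can therefore make you discard a working stock.

**Why do the cells stay dark?**

One untested explanation is that cells which silence the host gene also silence its reporter. Alternatively, Flp may fail to invert the cassette at that locus in those cells. Darkness therefore cannot tell you whether the cassette has inverted.

**What should I do with a dark allele?**

Cross it to pan-neuronal nSyb-GAL4 with UAS-Flp before calling it faulty, and stain adults 5–7 days after eclosion. This costs one extra cross and has not been compared with other approaches. Red neurons show that the allele can invert and express its reporter. A dark result is inconclusive, because the same effect could extend to all neurons, so check the cassette by PCR before discarding the stock.

**How do I check my own pairing?**

For any new pairing of allele and cell type, combine your allele, driver, UAS-Flp and an independent UAS-GFP. Count red cells among green cells in several brains.

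If most are red, proceed. If few or none are, run the nSyb-GAL4 cross, and test your driver with an allele known to label those same cells. If both controls label, the problem is specific to your pairing, though its cause remains open. If the known allele fails, troubleshoot the driver, Flp or staining.

**How far does this hold?**

The effect is established for one insertion each in Gad1 and VGlut, in adult Mi1 neurons with one driver. Other loci, cell types and cassette designs cannot be assumed safe.

**When can I rely on the reporter?**

Red cells carry an inverted cassette, provided that your no-Flp control is dark. When a pairing already labels most cells, as cac does in several visual neuron types, skip the pan-neuronal cross and analyse the red cells. When only your pairing stays dark, keep the stock, and check inversion or gene loss directly before interpreting a phenotype.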